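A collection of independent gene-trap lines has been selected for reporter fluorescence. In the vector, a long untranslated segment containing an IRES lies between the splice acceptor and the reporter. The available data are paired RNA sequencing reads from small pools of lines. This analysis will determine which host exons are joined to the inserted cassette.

The junction position will be treated as unknown. Even strongly fluorescent lines may splice directly to a cryptic site beside the reporter, so queries based on the intervening segment could miss their main transcripts.

Reads will instead be selected, on either strand, by a reporter-start string with no genomic match and a mate within the reporter. Each will be compared with the vector in the upstream direction, and only sequence beyond the divergence will be mapped. Evidence for bypass remains limited, so acceptor positions will be compared across independent lines.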